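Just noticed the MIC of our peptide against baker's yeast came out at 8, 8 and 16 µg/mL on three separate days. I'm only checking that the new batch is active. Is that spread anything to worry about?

No, that spread is normal, and your batch is active. In a twofold dilution series, 8 and 16 µg/mL are neighbouring wells, and agreement within one dilution either way is the usual standard for repeat MICs. If the true threshold sits near 8, a slightly heavier inoculum or a small pipetting difference is enough to tip the reading to 16.

I'd record the MIC as 8 µg/mL, with a range of 8 to 16 over three independent runs. What you do next depends on what you have to compare it with:

- If earlier batches gave about 4 to 16 µg/mL under the same conditions, this one is indistinguishable by this assay and you can start using it.
- If they consistently gave 2 µg/mL or less, run the old and new batches on the same plate. Should the gap persist, check the stock concentration first, because the water and counterion content of dried peptide varies between batches.
- If you have no earlier figure, these runs are a good baseline.

Provided the untreated wells grew and the medium blanks stayed clear, there's no need for a fourth run. Freeze a few single-use aliquots of this batch in low-binding tubes, so that you have a reference to run beside the next one.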